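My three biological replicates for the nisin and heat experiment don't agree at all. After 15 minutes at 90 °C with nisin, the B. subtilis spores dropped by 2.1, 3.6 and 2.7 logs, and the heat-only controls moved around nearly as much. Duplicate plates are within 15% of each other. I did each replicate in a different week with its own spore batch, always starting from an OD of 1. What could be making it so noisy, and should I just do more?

My best bet is variation between spore batches. Your heat-only controls move nearly as much, so nisin is unlikely to be the main cause, and 15% between plates is only about 0.06 log.

Before doing more, subtract each heat-only log reduction from its matching nisin result. If that extra kill is consistent, you may already have your answer, and can analyse the data as pairs.

There are three causes worth checking, likeliest first:

- Batches differ in resistance with sporulation conditions, age and purity. Lightly washed spores, especially plate-grown ones, tend to survive wet heat better than well-purified ones. Fix the medium lot, temperature, harvest day, number of washes, any further purification and storage time.
- Heating may differ between weeks, and a single degree can change the log kill by roughly 25 to 30%. Use a circulating bath, time from when a dummy tube reaches temperature, and chill immediately.
- An OD of 1 includes debris, vegetative cells and germinated spores. Aim for over 95% phase-bright spores, and calculate reductions from a starting count taken after 10 minutes at 80 °C.

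To separate these, check all three batches under the microscope, noting debris and clumps, and run them together on one day, with and without nisin. If they still disagree, it's the preparations, and if they converge, suspect the heating or spore age. If the toughest batch is also the dirtiest, purify part of it further and heat both portions side by side. Then, if the paired effect remains noisy, add two or three standardised batches, each with its own control.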